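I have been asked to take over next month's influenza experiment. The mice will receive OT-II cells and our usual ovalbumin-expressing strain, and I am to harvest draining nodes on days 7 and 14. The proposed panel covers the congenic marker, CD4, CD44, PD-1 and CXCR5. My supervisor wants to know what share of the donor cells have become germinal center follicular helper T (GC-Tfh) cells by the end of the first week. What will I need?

If she only wanted a gate frequency, this panel would do. But she is asking about a stage, and cells become PD-1^hi CXCR5^hi before there are any GCs. Their Bcl6 is middling then, nowhere near what that gate reaches later. I could end up reporting GC-Tfh cells from a node without a GC.

So my priority is a GC B cell stain, plus spare nodes to section for GL7+ IgD-negative areas. I also need a Bcl6 antibody, since other groups don't all see the same early pattern and I should check ours.

I'll lock the settings and the negative, intermediate and high gates for both harvests. Percent positive could blur the levels, so I'll take mean intensities and work out (high − naive) / (intermediate − naive), keeping the raw numbers beside it. About 1 would mean intermediate Bcl6.

If the gate is empty until GCs form, I'll gate as usual. If day 7 is as bright as day 14, I'll go by the B cells and sections. If it is intermediate and GCs are absent, I'll give her the percentage as early Tfh cells.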